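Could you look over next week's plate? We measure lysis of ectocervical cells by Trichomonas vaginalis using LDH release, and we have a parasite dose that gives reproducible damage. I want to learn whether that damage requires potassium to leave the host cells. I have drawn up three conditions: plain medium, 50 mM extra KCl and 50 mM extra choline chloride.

Turn each salt into a twofold series spanning about 1.5 to 50 mM, and add series for NaCl and half-molarity potassium sulfate. Sodium and choline salts can strongly inhibit killing by amoebae, so one high dose can conceal potassium's advantage. Your curves will show whether Trichomonas behaves similarly or needs more potassium.

Fit each half-inhibitory concentration (IC50) against added cation. Selectivity is supported if both controls have reliably higher IC50s than KCl and the two potassium salts agree, even if everything protects at the top dose.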